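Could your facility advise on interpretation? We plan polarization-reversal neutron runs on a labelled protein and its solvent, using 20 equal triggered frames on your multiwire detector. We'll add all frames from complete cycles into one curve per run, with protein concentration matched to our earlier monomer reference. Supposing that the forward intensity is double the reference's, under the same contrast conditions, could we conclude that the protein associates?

A concentration difference would be the obvious objection, but you have matched that. Triggered framing also raises the possibility of an instrumental pattern that repeats with the cycle and passes for sample kinetics. On a multiwire detector, this can reach about 7 × 10⁻⁴ per pixel, imitate transmission changes and contaminate low Q, so tiny time-dependent signals need an identically cycled blank's variation subtracted.

To mislead you, however, it needs a comparison between frames. You are adding them all, and departures from the cycle mean sum to zero. Reduce the summed curves normally, subtract the solvent and make a Guinier fit. Doubled forward intensity would support association, with about twice the weight-average mass.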